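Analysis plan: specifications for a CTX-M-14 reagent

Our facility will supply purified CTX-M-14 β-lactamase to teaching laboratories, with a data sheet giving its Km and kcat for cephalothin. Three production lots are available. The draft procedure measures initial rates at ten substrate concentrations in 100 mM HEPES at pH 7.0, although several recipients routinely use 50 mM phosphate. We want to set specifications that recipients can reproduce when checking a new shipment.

Assay conditions will be settled before any specification is set, because both proposed buffers inhibit CTX-M-14. Ki is roughly 40 mM for phosphate and 60 mM for HEPES. By Km,app = Km × (1 + [B]/Ki), where [B] is buffer concentration, either recipe would roughly double or triple Km while still fitting well. Sensitivity differs among β-lactamases, so we will test our enzyme directly.

1. We will prepare each buffer at 10, 20, 50 and 100 mM, all at pH 7.0.
2. We will add NaCl to give every solution the same ionic strength, using I = ½Σcz² over all ionic concentrations and charges, counterions included. This separates buffer binding from salt effects.
3. Replicate saturation curves will be fitted together to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), then tested against mixed inhibition by an extra-sum-of-squares F-test. Separate fits should show Km rising and kcat unchanged if the buffer competes.
4. Lots will be assayed well below Ki, provisionally in 10 mM HEPES with 150 mM NaCl, where a bias of roughly 15 to 20% may remain.

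The data sheet will require recipients to match buffer identity, concentration and salt.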